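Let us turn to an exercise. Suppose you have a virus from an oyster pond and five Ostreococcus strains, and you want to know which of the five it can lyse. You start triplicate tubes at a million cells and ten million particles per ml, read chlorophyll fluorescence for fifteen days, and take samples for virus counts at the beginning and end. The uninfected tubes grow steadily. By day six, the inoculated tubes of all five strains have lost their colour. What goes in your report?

Before trusting a liquid screen, ask what it could have missed. A strain may carry on growing in a tube although the same virus would clear it in soft agarose. That is why a host range survey normally uses both formats: an apparent survivor might be wrongly written off as resistant.

Now look for the survivors in our exercise. There are none. Every strain collapsed, so plates could not add a host to this list. Even a lawn that failed to clear would not undo what happened in the tube. You can go ahead with the ordinary analysis.

First, divide each infected reading by its control reading for the same day. A ratio near one means the culture is keeping pace, and a ratio approaching zero means it has fallen far behind. Check that the raw fluorescence fell too, as the loss of colour suggests.

Second, plot all fifteen days for every replicate. Note when the decline begins and whether anything grows back. Late regrowth belongs in the report, but it does not cancel the earlier lysis.

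Third, count the particles in your samples and take the natural logarithm of the final concentration divided by the initial concentration. A positive value means the count rose. Confirm any rise by titrating on the isolation host against a control in which virus was incubated without cells. We do this because killing cells and producing infectious virus are separate claims.

Fourth, write down lysis and virus production separately for each strain, along with the dose, light and temperature.

Your conclusion is that the virus lysed all five strains in liquid culture under these conditions. You are making no claim about plates or about strains you never tested, and you have answered the question you set out to ask.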